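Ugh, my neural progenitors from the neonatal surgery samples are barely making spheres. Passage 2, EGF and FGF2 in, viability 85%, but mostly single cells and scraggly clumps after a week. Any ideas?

Most likely they're too sparse. Human progenitors make spheres poorly after dissociation, and your count may include leftover blood cells. Pool them at 100,000 to 200,000 viable cells per ml in a small low-attachment well, with 10 µM Y-27632 for the first day or two. Next passage, use brief Accutase and leave small clusters intact.

The next suspect is fading growth factor, as FGF2 is unstable at 37°C. Use fresh aliquots of both at 20 ng/ml, add 2 µg/ml heparin, and half-feed every two to three days. Check that your B27 is the version without vitamin A.

It's also possible that few of the cells are progenitors, since macrophages can linger with perfectly good viability. Stain a little for SOX2, Ki67 and CD45, and send a mycoplasma test. Plenty of SOX2 points to culture conditions, whereas mostly CD45 means going back to earlier material. Look at the flask floor too, in case the cells you want have attached. If your samples are washouts for preterm haemorrhage, culture the bloody CSF drawn before irrigation on its own next time, as it tends to give a higher share of CD133-positive progenitors than the washings.

Today I'd put half onto poly-L-ornithine/laminin at about 50,000 cells per cm². That often rescues reluctant cultures, and you can stay adherent if it works. One week is still early for human cells, so give them another two before giving up. Smooth, bright clumps that keep enlarging are what you're after.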